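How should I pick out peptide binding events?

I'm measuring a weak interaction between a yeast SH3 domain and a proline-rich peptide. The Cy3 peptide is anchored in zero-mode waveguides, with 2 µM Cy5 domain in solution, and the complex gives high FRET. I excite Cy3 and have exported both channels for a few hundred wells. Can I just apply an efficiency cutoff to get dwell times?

Best answer: Only if your acceptor baselines are flat. Labeled protein adsorbs to waveguides and brightens the acceptor channel even with donor-only excitation, so efficiency reports false events. Real binding also dims the donor, and you should require that.

After removing donor blinks and bleaching, score each frame as A × (D − D0)². Here A and D are corrected acceptor and donor intensities, and D0 is that peptide's median unbound donor level. Choose a separate threshold for each trace, between baseline and clear events. Validation is limited, so test a nonbinding peptide with your 2 µM labeled domain.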